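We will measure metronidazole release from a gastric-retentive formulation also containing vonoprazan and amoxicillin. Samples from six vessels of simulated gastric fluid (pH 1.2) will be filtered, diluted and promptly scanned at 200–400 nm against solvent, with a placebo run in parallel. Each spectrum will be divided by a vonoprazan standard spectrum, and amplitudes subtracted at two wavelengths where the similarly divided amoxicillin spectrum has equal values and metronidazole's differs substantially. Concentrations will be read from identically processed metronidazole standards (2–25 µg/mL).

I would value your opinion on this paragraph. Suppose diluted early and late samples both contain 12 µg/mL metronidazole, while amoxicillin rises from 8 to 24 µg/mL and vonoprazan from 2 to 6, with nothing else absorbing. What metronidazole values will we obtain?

Metronidazole is soluble and stable at pH 1.2 over a normal release run, and little should be lost on filtration. In the cuvette, 12 µg/mL gives a peak absorbance of roughly 0.5, so the mixture should remain in the linear range away from the far UV.

Could the other drugs survive the processing? Their absorbances add, so division turns vonoprazan into a constant, which subtraction removes. Amoxicillin contributes equally at your two wavelengths and also cancels, whatever its concentration. A slight wavelength mismatch would leave a residue that triples with amoxicillin, but amoxicillin absorbs weakly near metronidazole's maximum, so this should be small provided vonoprazan absorbs adequately at both wavelengths.

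Amoxicillin does degrade in acid while in the vessel, and its products need not cancel. Your example excludes other absorbers, so this cannot alter its answer, although an acid-aged amoxicillin solution would check it for real samples.

You should obtain about 12 µg/mL for both the early and late samples. The method is sound as described. I would add the two wavelengths, the divisor concentration and the diluent shared by samples and standards to the paragraph.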